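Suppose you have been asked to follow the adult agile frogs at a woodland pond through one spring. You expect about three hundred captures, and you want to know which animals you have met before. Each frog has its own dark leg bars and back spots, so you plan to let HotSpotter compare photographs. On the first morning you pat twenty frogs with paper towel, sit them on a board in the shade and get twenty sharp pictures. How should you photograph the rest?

Put them underwater, and bring a helper. Look at what your board pictures contain. The folded legs hide bars, and every muscle and skin bump casts a small shadow, even in shade. The software can mistake those shadows for pigment. Water largely removes them, along with the shine. A swimming frog keeps changing its posture, though, which is why you need the helper.

So rinse the frog, then move it to a plain tub with enough clean, amphibian-safe water to cover it. Your helper takes the ankles, briefly submerges the animal back upwards and eases the legs backwards. The legs stay untwisted and slightly bent, with no fingers over the bars. Put up an umbrella, switch off the flash, and shoot square to the back through still water. At the computer, select the entire animal and orient every image alike.

If you are alone, let the frog float free and inspect at least ten candidates, since the first may be wrong for about one recapture in five. Support for all this comes from indoor work on one population, so check where your own verified recaptures rank.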